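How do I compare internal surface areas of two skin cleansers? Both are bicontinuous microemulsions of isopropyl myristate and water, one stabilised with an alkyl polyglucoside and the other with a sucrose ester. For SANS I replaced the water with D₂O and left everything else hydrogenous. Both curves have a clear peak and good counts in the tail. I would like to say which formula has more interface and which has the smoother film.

Best answer: First test whether either tail supports those numbers. Subtract an independently constrained background, fit I = Kq⁻⁴exp(−q²t²), and plot q⁴exp(q²t²)I against q, looking for a plateau. Sugar headgroups probably add scattering that lowers roughness t and inflates area S/V, so your ranking could merely reflect different headgroups.

Then check (d/2)(S/V)/[φ(1−φ)], using the peak-derived period d and the oil fraction φ of oil plus water. Values well above 6–7 suggest inflation.

With a plateau, call both results apparent. With a persistent shoulder, withhold t, omit or flag S/V, and compare d instead.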